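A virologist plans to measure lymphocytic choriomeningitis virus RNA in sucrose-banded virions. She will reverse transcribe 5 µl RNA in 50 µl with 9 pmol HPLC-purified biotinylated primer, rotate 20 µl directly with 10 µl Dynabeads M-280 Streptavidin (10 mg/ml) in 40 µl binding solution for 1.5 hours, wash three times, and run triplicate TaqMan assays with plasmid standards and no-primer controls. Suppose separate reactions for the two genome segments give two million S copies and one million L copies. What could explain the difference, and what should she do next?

Each copy number reflects the RNA present, the fraction copied into cDNA, and the fraction captured and amplified. Capture could be limiting because unused biotinylated primer competes with cDNA for streptavidin. However, 20 µl of the 50 µl reaction carries only 3.6 pmol of primer. The 0.1 mg of beads should bind roughly 20 pmol of short oligonucleotide, about a fivefold margin, and the cDNA itself is a negligible molar load. Saturation is therefore unlikely, and both reactions carry the same amount of primer anyway.

A more relevant uncertainty is that plasmid standards calibrate the PCR but do not undergo reverse transcription or capture. The S and L primers anneal to different sequences in structured RNA, so their cDNA yields may differ. Recoveries of 40% and 20%, for example, would produce the entire difference from equal inputs, and a disparity of that size is possible. Clean no-primer controls show that self-primed cDNA is not surviving the washes, but do not measure these yields.

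There is also a straightforward biological explanation. Arenavirus preparations need not contain equimolar segments. S RNA is generally more abundant than L in infected cells and in virion populations, where particles can carry extra S copies or lack L. Sucrose banding does not isolate only those particles with one of each, so a twofold excess is unsurprising.

The likeliest reading is a real, modest excess of S RNA, with the exact ratio subject to reverse transcription efficiency. There is no reason to change the bead or primer amounts. Before reporting 2:1 as the true RNA ratio, she should pass known quantities of synthetic S and L RNA fragments, spanning the priming sites and amplicons, through the whole assay. Equal recovery would confirm the excess, while unequal recovery would supply the correction factor. The result describes the population average and does not establish the contents of individual virions.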